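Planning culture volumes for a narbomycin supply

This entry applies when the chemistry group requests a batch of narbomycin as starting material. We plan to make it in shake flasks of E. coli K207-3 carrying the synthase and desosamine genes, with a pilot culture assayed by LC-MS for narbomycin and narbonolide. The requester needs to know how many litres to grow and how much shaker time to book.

1. Include the synthase strain with an empty vector in the pilot, under identical selection. The sugar operon can lower molar output about 30-fold without leaving detectable narbonolide, so a clean pilot can still commit you to far too many flasks.
2. Calibrate each compound separately, and check recovery and cell density, so that assay and growth differences do not mislead you.
3. Compare summed moles of narbomycin and narbonolide. Similar, substantial totals mean you can plan around the present host. If both are tiny, repair the synthase and repeat.
4. If the sugar strain falls far behind, inactivate rmlC, wecD, wecE, vioA and vioB before booking. Removing these host pathways, which share desosamine's TDP-sugar precursor, lifts titre over tenfold and shrinks the required volume accordingly.
5. Assay the edited strain beside its parent, and adopt it if narbomycin titre rises. Use its measured titre for planning, since output returns to only about a third of the control's.
6. Calculate litres as requested milligrams divided by the product of titre in mg/L and fractional purification yield. Book shakers for that volume.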